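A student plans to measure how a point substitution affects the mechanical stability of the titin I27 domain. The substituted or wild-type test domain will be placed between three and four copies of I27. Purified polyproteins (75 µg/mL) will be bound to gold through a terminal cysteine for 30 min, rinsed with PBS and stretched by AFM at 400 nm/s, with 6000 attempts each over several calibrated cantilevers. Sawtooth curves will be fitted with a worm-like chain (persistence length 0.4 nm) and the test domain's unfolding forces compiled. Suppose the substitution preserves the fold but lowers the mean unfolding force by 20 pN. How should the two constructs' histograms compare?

Let's draw the chain: three I27 domains, the test domain, then four more I27 domains. Each unfolding gives a tooth at roughly 200 pN and adds about 28 nm of contour length. Since the substitution preserves the fold, the mutant adds the same length, so the worm-like chain fit cannot tell us which tooth is the test domain's. In the wild-type construct, all eight are identical.

Could we use the order of the peaks? Every domain between tip and surface bears the same force, so position in the chain doesn't set the order. The weaker mutant will tend to go early, but unfolding is stochastic, with a spread of roughly 25 to 30 pN, and a 20 pN disadvantage often won't put it first. Choosing the lowest peak would give us a falsely weak population even in the wild type. The tip also picks up chains at random points, so short traces may omit the test domain.

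We are left pooling the peaks, of which about one in eight is mutant. The mean then falls by roughly 20/8, or 2.5 pN. That is smaller than typical calibration differences between cantilevers, around 10 pN at this force, and the mutant peaks are too close to the rest to form a separate mode.

So we should expect two nearly superimposable histograms near 200 pN, and we cannot compile test-domain forces as planned. To see the 20 pN shift, we should compare all-mutant with all-wild-type polyproteins, or use distinguishable flanking domains such as GB1, whose increment is about 18 nm.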